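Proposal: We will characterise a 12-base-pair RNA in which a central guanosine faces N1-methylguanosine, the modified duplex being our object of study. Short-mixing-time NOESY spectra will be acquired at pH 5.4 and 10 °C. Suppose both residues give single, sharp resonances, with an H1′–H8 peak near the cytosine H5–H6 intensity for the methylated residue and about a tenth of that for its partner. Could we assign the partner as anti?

Review: The inference takes a faint signal as evidence of a long distance, which fails when conformational exchange has broadened the signal. Ordinary G–G mismatches invite this error. Their bases alternate between the syn and anti positions of a Hoogsteen pair, and the syn NOE can weaken until both appear anti.

For that alternation, each guanine must be able to donate its imino proton from the anti position. One of these has a methyl in place of that proton, so the reversed pair is unavailable, as the sharp lines would reflect. Intensities therefore carry their normal meaning, and a tenfold ratio matches distances of about 2.5 and 3.7 Å. On that result, the authors should restrain the methylated residue as syn and its partner as anti.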